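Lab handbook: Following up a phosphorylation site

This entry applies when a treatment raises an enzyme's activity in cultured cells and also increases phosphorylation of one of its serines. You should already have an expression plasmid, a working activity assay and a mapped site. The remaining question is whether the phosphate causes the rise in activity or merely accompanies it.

1. Make both alanine and glutamine replacements at an untested serine. Alanine can kill an enzyme, which looks like blocked regulation.
2. For phospholipase D1 Ser-505, use S505Q. It preserves resting activity, which alanine reportedly abolishes. Evidence is limited to that site, so always measure.
3. Assay untreated mutant (M) and wild type (W) at matched expression, plus empty vector (V). Calculate (M − V)/(W − V) to exclude endogenous activity.
4. Before viewing treated samples, choose a replacement scoring near one. If neither does, these mutants cannot isolate the phosphate's role.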